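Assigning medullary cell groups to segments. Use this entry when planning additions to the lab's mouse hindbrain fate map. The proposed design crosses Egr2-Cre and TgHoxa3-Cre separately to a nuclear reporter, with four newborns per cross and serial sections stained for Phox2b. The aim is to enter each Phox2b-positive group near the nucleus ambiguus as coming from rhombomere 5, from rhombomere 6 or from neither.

The "neither" category rests on TgHoxa3-Cre, which covers r6 incompletely at E11.5 and misses the Lbx1/Phox2b group beside the nucleus ambiguus.

1. Add a MafB-Cre cross with the same reporter, because this driver recombines all of r6.
2. Collect embryos at specification, which is E11.5 for Lbx1/Phox2b cells, and stain for Hoxb4. Coverage has to be judged against the r6/r7 boundary.
3. Score each group's labeled fraction per animal, so that partial labeling is not hidden by pooling.
4. Read the three crosses together. Egr2-Cre marks r3 and r5, so labeling by all three indicates r5. Labeling by just the two r5/r6 drivers indicates rostral r6.
5. Treat groups labeled only by MafB-Cre as provisional. Birth in caudal r6 is the leading explanation, ahead of recombination spilling into r7 or Cre switching on later in the neurons. Check the boundary and stain older neurons for Cre before assigning them.
6. Enter "neither" only for groups that stay unlabeled with MafB-Cre once its full coverage is verified.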